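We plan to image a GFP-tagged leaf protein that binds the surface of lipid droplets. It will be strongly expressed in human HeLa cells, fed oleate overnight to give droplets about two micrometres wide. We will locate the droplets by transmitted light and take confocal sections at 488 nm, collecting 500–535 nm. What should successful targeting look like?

Bleed-through from a droplet stain is the familiar concern, but no stain is being used. More interesting is that an organelle's outline will be credited to a tag, which goes wrong when the organelle itself shines comparably in that channel.

In leaf cells, chloroplast autofluorescence can make just such a green outline, even though chlorophyll peaks in the red. There, only lifetime or spectral evidence of GFP justifies an envelope assignment.

That artifact requires chloroplasts. This protein comes from a leaf, but its host cells are human and have none. Image as planned, with the usual untransfected well and exposure below saturation. Expect bright rings with dark centres in sections through the middle of the droplets, and read them as targeting to the droplet surface.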